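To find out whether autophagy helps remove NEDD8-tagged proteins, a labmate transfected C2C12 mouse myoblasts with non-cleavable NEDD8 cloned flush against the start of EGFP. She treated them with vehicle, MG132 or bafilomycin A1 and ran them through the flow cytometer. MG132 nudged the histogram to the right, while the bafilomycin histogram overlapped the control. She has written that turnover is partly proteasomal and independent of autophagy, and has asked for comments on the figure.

The figure cannot support that interpretation yet. In mammalian cells, EGFP with NEDD8 fused directly to its N-terminus is close to dark, possibly because it folds or matures badly. Protein can double or triple with hardly any shift in the histogram, and the faint signal may come largely from traces of cleaved EGFP. An autophagy contribution could be missed altogether.

The essential repair is a spacer between the domains. Eight residues can bring fluorescence back while leaving the protein rapidly degraded, and the spacer need not be free of lysine. Experience covers only one spacer in one mouse line, so she should ideally build two and validate them in her myoblasts.

First, she should confirm that precursor glycines 76 through 78 are all alanines, to prevent most processing. A GFP blot with and without inhibitors should show mainly the fusion at about 36 kDa, with little free GFP at about 28 kDa. This establishes integrity only.

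Second, she must make the protein build up, since an unstable reporter and a dark one both look dim. Two to three hours with the ubiquitin E1 inhibitor MLN7243 at 10 µM should do this more strongly than either of her current drugs.

Third, she should measure the same samples by cytometry and by blotting within the linear range. Brightness is treated minus untreated mean fluorescence, divided by the corresponding difference in band intensity. A destabilized GFP known to fluoresce, run on the same membrane, supplies the benchmark. If her reporter is several times dimmer, she should try another spacer or make blots her readout.

Fourth, a cycloheximide chase read by blot should confirm a short half-life, with about thirty minutes as a rough reference.

She can then repeat the drug treatments. Any flat histogram still needs a blot, particularly for bafilomycin, because the spaced reporter's fluorescence response is established only for E1 inhibition.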